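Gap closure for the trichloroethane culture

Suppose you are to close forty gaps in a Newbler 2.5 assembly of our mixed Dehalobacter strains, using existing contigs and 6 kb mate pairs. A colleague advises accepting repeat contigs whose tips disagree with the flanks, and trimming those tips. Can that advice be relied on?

Yes, for tips shown to belong elsewhere. It recovers true bridges that end-to-end matching rejects, without importing another locus's sequence.

1. Search 1,000 gap-facing bases from each flank against all contigs with BLASTN. Keep local overlaps above 95% identity and below an E-value of 1e-10, because a repeat's tip often fits only one copy.
2. Walk onward until the sides connect. Allow contigs to recur, since one repeat can fill several gaps.
3. Search every mismatching tip alone. Replace it with the unique flank if it matches another copy's flank and has no support from reads anchored here. Otherwise preserve both routes for mate pairs or PCR, as you may have a strain variant or the wrong repeat.
4. Count each overlap once, because concatenation creates false duplications.
5. Examine junction pairs, clipped reads and the gap estimate. Short fills can signal tandem copies, while long fills or direct flank joins can signal a strain without the insertion.
6. Record supported fills as closed. Send unsequenced gaps, short-motif arrays longer than the reads and unresolved ribosomal operons for PCR and sequencing.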